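To find which amino acids a bacterial sensor kinase needs, we mutate them and watch a reporter that the enzyme controls. But a badly slowed enzyme can still drive the whole response, so important positions look dispensable until we measure the purified protein's rate.

Pharmacologists meet something similar with US28, a receptor that signals without a ligand. Cut its abundance tenfold and roughly half the signal persists, probably because a small amount nearly saturates the machinery downstream. Both readouts ask so little of a protein that large losses barely show.

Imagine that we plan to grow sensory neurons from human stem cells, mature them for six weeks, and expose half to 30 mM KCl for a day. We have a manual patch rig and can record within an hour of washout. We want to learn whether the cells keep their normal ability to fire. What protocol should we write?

Our protein is the sodium channel, and our downstream report is the spike. If we accept one spike to a square step, we may call weakened cells normal. In primary sensory neurons, prolonged depolarization raises the current needed on a ramp while often sparing that needed on a step, probably because ramps give channels time to inactivate. We should suspect this in our cells, and we can check without isolating any protein.

From −60 mV, give each cell both 1 s ramps and 1 s steps. Choose increments and a ceiling in pilot controls, so that most fire within range. Keep cells that spike only to steps, censoring their ramp rheobase at the ceiling, and count spikes at one, two, three and four times step rheobase. If the first spike is concealing a loss, treated cells should need larger ramps or fire less repetitively.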